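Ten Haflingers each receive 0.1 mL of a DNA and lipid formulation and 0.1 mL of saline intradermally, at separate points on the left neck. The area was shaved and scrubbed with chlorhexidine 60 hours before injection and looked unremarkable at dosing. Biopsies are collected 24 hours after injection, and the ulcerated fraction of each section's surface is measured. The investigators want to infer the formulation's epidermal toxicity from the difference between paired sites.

Every section records its preparation, and shaved, scrubbed horse skin can remain microscopically ulcerated and inflamed for days despite looking normal.

Let B be the fraction ulcerated by preparation and T the fraction the formulation alone would ulcerate. Saline sites show B. Treated sites show B + T − overlap. Their difference is T − overlap, so background ulcers can conceal toxicity.

Therefore measure B in prepared, uninjected skin, checked against untouched skin. Attribute only the excess to treatment, and never infer safety from equally ulcerated pairs. Healing time is unestablished, so verify any rest period with pilot biopsies.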